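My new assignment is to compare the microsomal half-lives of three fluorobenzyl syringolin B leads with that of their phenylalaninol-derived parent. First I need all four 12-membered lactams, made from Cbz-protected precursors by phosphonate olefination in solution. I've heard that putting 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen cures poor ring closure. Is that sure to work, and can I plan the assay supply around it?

Yes, for this ring and this reaction it works. The parent's yield rises about fourfold, to around 80%, and several alkyl and benzylic side chains give 80–90% or so. My fluorobenzyl compounds are close relatives, so I expect the same, and a small first closure will confirm it for each.

What I must get right is the nitrogen. Putting Dmb on the amino alcohol would place it beside the aldehyde, and that version of the parent doesn't close. I would have no comparator for the half-lives.

So I'll reductively aminate α-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN first, then phosphonoacetylate and couple each amino alcohol. After Dess-Martin oxidation, the aldehyde goes over 2 hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stirs overnight at room temperature. Better conditions may exist, but these serve. Dmb and Cbz come off in 9:1 TFA/thioanisole at 50 °C for 4 hours, before I attach anything acid-sensitive.

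I'll start one batch of ε-Dmb acid and split it four ways.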